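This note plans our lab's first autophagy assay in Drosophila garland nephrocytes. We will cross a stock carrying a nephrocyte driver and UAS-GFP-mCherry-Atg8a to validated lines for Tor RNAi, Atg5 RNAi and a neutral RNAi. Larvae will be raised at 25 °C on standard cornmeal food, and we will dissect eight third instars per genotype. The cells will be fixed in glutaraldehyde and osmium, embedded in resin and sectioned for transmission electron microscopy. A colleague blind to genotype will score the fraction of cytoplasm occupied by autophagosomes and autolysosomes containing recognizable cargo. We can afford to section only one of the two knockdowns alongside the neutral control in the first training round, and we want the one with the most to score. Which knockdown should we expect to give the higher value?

Tor restrains autophagy initiation, while Atg5 is needed for Atg8a lipidation and efficient autophagosome formation. My first expectation is therefore more to score with Tor RNAi, but a section shows what has accumulated, so I should ask whether that order could reverse.

Could Atg5 knockdown cause a pileup? That is what I would expect from blocking fusion or degradation, but Atg5 acts earlier. Its loss may leave unfinished membranes and protein aggregates, and neither qualifies as an autophagosome or autolysosome. The overexpressed reporter could form bright aggregates and mislead a fluorescence count, but here the scorer needs to see cargo enclosed by membrane.

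Could Tor knockdown speed clearance so much that little remains visible? It can enhance lysosomal activity, but sustained induction generally expands the autolysosome pool, which this score includes. Feeding should not hide the effect, because the knockdown acts downstream of nutrient supply. Developmental autophagy in late third instars might raise the control value and narrow the gap, but it would not favor Atg5 RNAi.

I also wonder whether something besides autophagy could separate the genotypes. Tor knockdown may shrink cells, but scoring a fraction of cytoplasm largely allows for size. Garland cells are packed with endosomes and lysosomes, which could change with either knockdown, but requiring recognizable cargo should exclude most of these. All three crosses share the driver and reporter and carry a hairpin, and the lines are validated, so unequal Gal4 dilution or an ineffective construct is an unlikely source of reversal.

None of this overturns the straightforward prediction, so I would section Tor RNAi alongside the neutral control. I expect it to give the higher value, probably mostly as autolysosomes, with Atg5 RNAi at or below the control. I am confident of the direction, though less sure of the size of the increase.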